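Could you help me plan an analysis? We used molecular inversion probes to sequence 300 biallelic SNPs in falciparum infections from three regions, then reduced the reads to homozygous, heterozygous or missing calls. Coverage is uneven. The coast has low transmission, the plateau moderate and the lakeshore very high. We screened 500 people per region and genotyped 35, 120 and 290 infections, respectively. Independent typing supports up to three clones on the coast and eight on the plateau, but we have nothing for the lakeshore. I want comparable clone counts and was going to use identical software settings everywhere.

Your calls suit THE REAL McCOIL's categorical method, but identical settings would mean a very generous upper bound on the coast. At low transmission, that can give single-clone samples with no heterozygous calls very high estimates, particularly when they have many missing or minor-allele calls. The coast could look more complex than it is.

1. Fit regions separately, using one rule for maxCOI: take the highest count credibly supported by independent local genotyping. Use 3 for the coast and 8 for the plateau, with the starting value, M0, inside each cap. This is the most important step.

2. Count infected, genotyped samples at each locus. The default minimum is 20, and your 35 coastal samples could fall below it where coverage is poor.

3. Tabulate each sample's fractions of missing, heterozygous and homozygous minor-allele calls. Flag high estimates with few heterozygous calls.

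4. Compare observed heterozygosity with its expectation for m unrelated clones. This is the average of 1 − p^m − (1 − p)^m over called loci, where p is the allele frequency. At p = 0.5, even three clones should make 75% of calls heterozygous.

5. Rerun with different caps and starting values, comparing individual estimates, including single-clone calls. Jumps in homozygous samples indicate artifacts. Raise a cap if samples reaching it have heterozygosity supporting more clones.

6. Report the lakeshore under several caps, and avoid a tight one. At high transmission, middling counts tend to be overestimated and the highest underestimated, which can create a false peak while leaving a plausible mean. Consider varcoding there, dividing each sample's number of distinct non-upsA DBLα types by the number recovered per single-clone control, about 45. Expect it to undercount, by roughly a third with realistic gene dropout.

Include the reruns in your report. The evidence for local caps comes from simulations where the true maximum was known, and the cause of the inflated estimates is unsettled. Choosing a cap from the estimates themselves would be circular.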